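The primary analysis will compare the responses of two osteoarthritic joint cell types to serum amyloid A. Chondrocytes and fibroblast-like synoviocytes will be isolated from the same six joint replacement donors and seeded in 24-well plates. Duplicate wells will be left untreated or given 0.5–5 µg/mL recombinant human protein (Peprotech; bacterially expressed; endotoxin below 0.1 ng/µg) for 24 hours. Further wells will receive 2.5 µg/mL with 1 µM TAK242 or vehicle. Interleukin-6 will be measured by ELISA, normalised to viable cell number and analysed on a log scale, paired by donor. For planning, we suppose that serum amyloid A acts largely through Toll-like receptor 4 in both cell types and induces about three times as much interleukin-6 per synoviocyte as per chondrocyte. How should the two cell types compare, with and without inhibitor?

My first thought is that a bacterially expressed protein could carry endotoxin, and TAK242 would block that response just as it blocks one to serum amyloid A. So how much could be present? The specification puts it below 0.05 ng/mL at the lowest dose, 0.25 ng/mL in the inhibitor comparison and 0.5 ng/mL at the highest dose. Those levels can stimulate monocytes, but chondrocytes and fibroblast-like synoviocytes have little membrane CD14 and generally need considerably more for a strong response. Soluble CD14 in serum or residual macrophages could increase sensitivity, but with established fibroblast cultures I would expect a minor contribution. A well containing lipopolysaccharide at the specification limit would confirm that cheaply.

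I also wonder whether the inhibitor could reduce interleukin-6 by harming the cells. At 1 µM, TAK242 is normally well tolerated and effective, and the vehicle comparison and viable cell normalisation cover modest solvent effects or cell loss. I see no reason for this to distort the comparison.

Under the planning assumptions, I expect both cell types to respond with increasing dose, with synoviocytes producing about three times as much induced interleukin-6 per viable cell. That is a paired difference of about 0.48 in log10 units, although fold induction over untreated wells will depend on each baseline. TAK242 should remove most of the induced response in both, giving similar proportional inhibition and a roughly threefold larger absolute fall in synoviocytes. Both should approach their own untreated levels, where the threefold ratio need not persist.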